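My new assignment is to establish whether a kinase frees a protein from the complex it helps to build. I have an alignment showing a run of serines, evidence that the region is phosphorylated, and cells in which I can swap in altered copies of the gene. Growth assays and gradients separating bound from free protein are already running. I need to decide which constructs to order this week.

It is tempting to order just the all-alanine version. But that assumes more substitutions mean a worse defect. These residues might also hold the protein in place. Changing a few could trap it, while changing them all could let it drop off unaided. I would then wrongly dismiss the kinase.

I'll therefore test subsets and the complete replacement together. Conservation, kinase consensus and mapped sites will define a core. The order will cover alanines at that core, overlapping pairs inside it, the core with an adjacent serine, and everything outside it, plus glutamates at the core. Without a convincing core, I'll use both halves and an overlapping middle block.

The mutant with the largest bound fraction relative to wild type gets the follow-up, however few changes it carries. A real block should also stall maturation, and a working mimic should relieve it.

Nobody has established how often this masking happens, and redundant sites might need the complete replacement. If that version is healthier than a subset, I'll compare salt extraction before claiming weaker binding.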